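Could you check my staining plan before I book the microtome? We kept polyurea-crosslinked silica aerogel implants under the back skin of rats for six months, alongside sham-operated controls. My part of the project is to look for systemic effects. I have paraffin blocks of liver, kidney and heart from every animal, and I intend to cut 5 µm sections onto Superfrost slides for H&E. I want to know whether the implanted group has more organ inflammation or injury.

Routine H&E on Superfrost is the standard choice, and its weakness in aerogel work appears when a section passes through the implant itself. The slice of aerogel readily detaches early in staining and leaves a gap, which is why those sections belong on egg albumin-coated glass. Your blocks hold liver, kidney and heart, while the implants sat under the back skin. There is no implant in your sections to lose, so go ahead as planned.

1. Cut comparable regions of each organ at 5 µm, mount them on your Superfrost slides and dry them as usual.
2. Mix implanted and sham animals within each staining run, so that variation between runs cannot pass for a treatment effect.
3. Check for folds, tears and uneven staining, and recut where necessary.
4. Have coded slides graded for inflammation, degeneration, necrosis and fibrosis against fixed criteria.
5. Compare the groups with the animal as the unit of analysis, using the shams to judge which lesions are ordinary background for rats of this age.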